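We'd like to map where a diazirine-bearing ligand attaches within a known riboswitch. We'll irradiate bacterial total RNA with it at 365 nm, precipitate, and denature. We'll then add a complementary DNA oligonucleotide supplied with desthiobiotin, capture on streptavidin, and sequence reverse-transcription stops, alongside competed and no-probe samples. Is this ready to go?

People often fear ultraviolet damage, but RNA absorbs very little at 365 nm.

A ready-tagged reagent in a binding experiment does catch my eye, because labels can alter their carriers' interactions. A tag on the tail of a light-driven ion pump can silence it altogether. In RNA target searches, desthiobiotin built into the photoprobe can hide the target despite successful competition, probably because its weak contacts, or its linker's, become crosslinked. The remedy there is to crosslink an alkyne probe and tag it later.

That problem requires the tag to be present when the crosslinks form. Yours arrives on a separate molecule after irradiation is over, so it cannot influence where the ligand attached.

Go ahead with the oligonucleotide as supplied. Hybridize, wash and elute as usual, and look for stops that exceed those in the no-probe sample and weaken with competitor.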